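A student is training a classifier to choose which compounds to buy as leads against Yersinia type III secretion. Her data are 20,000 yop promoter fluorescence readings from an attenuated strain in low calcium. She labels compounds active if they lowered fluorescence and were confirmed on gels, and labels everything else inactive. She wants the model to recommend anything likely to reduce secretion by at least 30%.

1. Which labels could mislead the model?

The inactive ones could. Fluorescence falls through feedback that apparently needs around 70% inhibition, so the model may learn to reject moderate inhibitors.

2. Would a gentler threshold repair them?

It probably would not, since unchanged fluorescence cannot distinguish those compounds. Evidence for the 70% figure is sparse, so she should compare fluorescence with gels across an inhibitor titration.

3. What should she train on?

She should measure supernatant YopM–β-lactamase activity for every compound, scale density-corrected readings from vehicle (0% inhibition) to a secretion-null mutant (100%), and relabel after excluding toxicity and enzyme inhibition.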